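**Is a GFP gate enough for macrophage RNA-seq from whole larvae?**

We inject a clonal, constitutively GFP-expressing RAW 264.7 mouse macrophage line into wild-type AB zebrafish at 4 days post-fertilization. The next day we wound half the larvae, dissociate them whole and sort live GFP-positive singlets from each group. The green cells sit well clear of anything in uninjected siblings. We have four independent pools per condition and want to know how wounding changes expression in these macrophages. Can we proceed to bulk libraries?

Set the GFP gate against your uninjected siblings, exclude autofluorescent events, and go ahead with the libraries.

Extra evidence of identity is needed when GFP comes from a promoter that several cell types use. In mpeg1.1:GFP larvae, for example, metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1* themselves, so even a perfectly green sort contains more than macrophages.

Your hosts, however, are wild type. The only cells that can make GFP descend from the macrophage clone you injected, so their identity was settled before they entered the fish. A second macrophage reporter would add nothing useful.

Follow normal practice from here. Keep dissociation cold and brief, use identical gates for both groups, and balance wounded and unwounded pools across sorting sessions. Rerunning an aliquot for GFP is a sensible purity check in your case. Align to a combined mouse and zebrafish reference to set aside host RNA, then compare mouse gene counts with each pool as one replicate. Report the result as the transplanted line's response to wounding.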